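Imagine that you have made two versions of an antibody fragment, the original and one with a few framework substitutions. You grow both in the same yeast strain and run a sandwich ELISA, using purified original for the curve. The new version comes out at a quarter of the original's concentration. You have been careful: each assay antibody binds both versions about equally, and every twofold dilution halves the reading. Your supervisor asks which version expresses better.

You cannot answer yet. Suppose the cultures contain equal amounts, but the assay counts each new molecule as a quarter. Dilute twofold, and what happens? The reading halves. Repeat it, and it agrees. Your checks pass while your answer is wrong fourfold.

What about those affinities? You tested each antibody alone. In the well, the detector meets a protein already held by another antibody, and that grip may change a distant site. We have little proof of that explanation, so you measure the response instead of predicting it.

Purify both fragments from your yeast process and get their concentrations by A280. Put both dilution series on one plate in spent medium, fit four-parameter logistic curves and check parallelism. Now divide the new fragment's apparent concentration, read against the original, by its known concentration. Call that r. If it is acceptably close to one, you may share a standard. Otherwise each fragment needs its own, and old readings can be divided by r only if r stays constant across dilutions. Confirm spike recovery at about five levels over several days. Then answer your supervisor.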